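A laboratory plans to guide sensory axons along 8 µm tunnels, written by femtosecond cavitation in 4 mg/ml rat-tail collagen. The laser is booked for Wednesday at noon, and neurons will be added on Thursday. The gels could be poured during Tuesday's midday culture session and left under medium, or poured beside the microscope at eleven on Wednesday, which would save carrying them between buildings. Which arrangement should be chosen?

Laser injury to the neurons comes to mind first, but they will not be present during writing under either arrangement.

The more consequential difference is how long the material has existed as a solid when it is deformed. Cavitation supplies only a passing push, after which the surrounding network must preserve the space unaided. That ability can arrive later than setting does, probably because crosslinks continue to accumulate after the material looks finished.

Wednesday's gels would be an hour old at most, and in collagen so fresh the tunnels close as the bubbles collapse. The loss could go unnoticed, since gas may linger for two hours and make the pattern look sound at the end of the booking. Thursday's neurons would then meet a gel without open tunnels, and the laboratory might conclude that tunnels of this size do not guide axons.

The gels should be poured on Tuesday. About 24 hours of hydrated ageing allows this collagen to hold stable, perfusable channels of the intended width. The evidence is qualitative and the shortest adequate wait is unknown, so pouring a few hours earlier on Wednesday is not an assured substitute. Include a spare gel in Tuesday's batch, and use it to calibrate the dose at each working depth. After writing, let the gas disappear, inspect the cross-sections by confocal reflectance, and pass 0.5 µm fluorescent beads through the tunnels before adding the neurons.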